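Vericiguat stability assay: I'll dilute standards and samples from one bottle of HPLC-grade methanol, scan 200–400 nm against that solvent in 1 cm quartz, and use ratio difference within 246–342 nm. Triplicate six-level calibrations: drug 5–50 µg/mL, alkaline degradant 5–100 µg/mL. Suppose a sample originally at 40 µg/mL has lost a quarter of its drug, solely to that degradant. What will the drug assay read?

Losing a quarter of 40 µg/mL leaves 30 µg/mL of vericiguat. If I assume hydrolysis removes the methyl carbamate, the molecular mass falls from about 426 to 368, so the lost 10 µg/mL gives roughly 8.6 µg/mL of degradant. Both concentrations lie within their calibrations.

My first question is whether the degradant gets counted as drug, since it probably retains most of the chromophore. Dividing the mixture spectrum by a degradant standard spectrum turns its contribution into a constant, and subtracting the ratios at two wavelengths removes that constant. What remains is proportional to drug alone, provided the spectral shapes differ. With about 3.5 times as much drug as degradant and comparable responses, even a 5% failure of cancellation would shift the result by only roughly 0.4 µg/mL. I would just avoid a wavelength where the divisor is nearly zero.

Could the combined absorbance exceed the linear range? The sample contains about 94 µM of drug plus degradant, against 117 µM in the top drug standard. Taking a rough absorptivity of 10,000 to 20,000 per molar per centimetre, I get an absorbance of about 0.9 to 1.9. At the upper end, 0.05% stray light would cost around 1% of the reading. The degradant would have to absorb about twice as strongly as the drug to push the mixture beyond the top standard at the drug's peak, and any curvature up to there would show in the calibration. Methanol absorbs little from 246 nm upwards, and using one bottle keeps the blank matched.

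I expect the assay to read about 30 µg/mL, or 75% of the original drug, with the degradant cancelled by the ratio difference.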